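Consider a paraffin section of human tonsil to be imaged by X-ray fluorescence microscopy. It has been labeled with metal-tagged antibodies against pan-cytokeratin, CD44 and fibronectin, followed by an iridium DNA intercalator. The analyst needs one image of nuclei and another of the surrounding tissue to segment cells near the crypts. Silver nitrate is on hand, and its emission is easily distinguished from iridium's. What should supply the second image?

Each pixel reports all the metal present. Adding silver, even at 10 µM, can deposit mixed flakes, so:

Measured iridium = nuclear iridium + flake iridium.

Measured silver = tissue silver + flake silver.

Discarding the second measurement leaves the first unchanged. To avoid the flake term, we must omit silver during staining.

The outline must therefore come from the antibodies. To keep any one from dominating, transform each channel as (intensity − P0.5)/(P99.5 − P0.5), where P denotes its percentiles. Clip at zero and one, average the well-stained channels, and pair the result with iridium.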